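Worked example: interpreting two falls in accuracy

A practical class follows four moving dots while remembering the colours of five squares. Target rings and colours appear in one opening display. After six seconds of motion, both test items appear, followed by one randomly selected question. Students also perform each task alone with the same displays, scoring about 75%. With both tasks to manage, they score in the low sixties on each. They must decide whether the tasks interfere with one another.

Trial structure can mislead when tracking is inserted into a memory delay, because memory may take the whole loss and leave tracking apparently untouched. Here, however, the tasks begin and end together, and students cannot predict their single question. The ordinary comparison therefore applies, and no redesign is needed.

For each student and task, subtract the log odds of a correct answer under combined load from the log odds alone. Falling from 75% to 62% costs about 0.6. Reliable costs on both tasks establish mutual interference, although they do not identify the processing stage responsible.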